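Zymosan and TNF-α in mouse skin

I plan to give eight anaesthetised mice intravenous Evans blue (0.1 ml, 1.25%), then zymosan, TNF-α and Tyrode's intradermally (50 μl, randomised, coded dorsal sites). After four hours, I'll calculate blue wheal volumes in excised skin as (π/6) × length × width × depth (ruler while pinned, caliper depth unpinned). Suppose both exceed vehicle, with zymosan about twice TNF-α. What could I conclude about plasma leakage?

Let's start with whether the tracer lasts. We inject 1.25 mg of Evans blue, about 1.3 µmol, into roughly 1.2 ml of plasma holding about 0.5 µmol of albumin. That is two or three dye molecules per albumin, which it can carry, so little dye stays free. Labelled albumin leaves the circulation over hours, so the level will fall without running out. Zymosan acts early through mast cells and complement, then through neutrophils, while TNF-α generally builds more slowly. The falling level could slightly favour early leakage, but both responses should be marked within four hours.

Next we set the injected fluid against the leak. A wheal of 10 × 10 × 1.5 mm comes to roughly 80 µl, so our 50 µl would matter if it stayed put. However, a saline bleb largely disperses within an hour or two, while protein-rich exudate clears more slowly. The injected fluid is also colourless, and the Tyrode's sites show what it and the needle contribute.

Then we look at the geometry. Our depth includes roughly half a millimetre of normal skin, and the blue boundary tells us how far dye has spread, without giving its concentration. Pinning can also stretch the diameters. A 10% error in each changes volume by about 20%, whereas creating a twofold difference would take about 40% in both, selectively at zymosan sites. With consistent pinning and coded sites, that is unlikely. These effects can bend the ratio but should preserve the order.

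We could therefore conclude that both agents increase local plasma protein leakage, and that zymosan produces more accumulated leakage and oedema than TNF-α at these doses over four hours. We should report about twice the wheal volume, treating it as an index of leakage. To claim twice the microlitres of plasma, we would need to extract the skin dye and compare it with plasma.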